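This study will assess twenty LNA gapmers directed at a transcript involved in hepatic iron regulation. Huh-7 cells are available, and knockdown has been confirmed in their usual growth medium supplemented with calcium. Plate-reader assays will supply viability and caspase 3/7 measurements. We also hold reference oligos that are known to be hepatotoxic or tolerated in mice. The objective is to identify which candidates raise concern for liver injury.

**Primary condition.** Classification will rest on cells dosed in glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂. Matched glucose cultures will be a secondary comparison. Low-glucose DMEM will not be accepted as a replacement for the glucose-free base.

**Rationale.** Using the existing growth medium would invite false negatives despite good delivery. Glucose-fed hepatoma cells draw heavily on glycolysis and can withstand mitochondrial injury, a likely contributor to gapmer toxicity. On galactose they need oxidative phosphorylation, so death and caspase activation should be much clearer.

**Exposure.** Candidates and references will be tested in a series ending at 3 µM. A pilot covering two to five days will fix the readout times that best resolve the references. Earlier negatives will carry no weight, since effects are expected to begin around 48 hours, with cell loss by 72.

**Calculation.** For each endpoint, the relative response will be (sample − blank)/(oligo-free control − blank). The control will share the sample's sugar and calcium, so that altered growth on galactose is not attributed to an oligo.

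**Validity.** We will reject runs in which untreated galactose cultures deteriorate or the toxic and tolerated references overlap.

**Decision rule.** Thresholds will be set from the references before candidates are examined. A concentration-dependent viability decrease or caspase increase beyond threshold in galactose will trigger a flag, regardless of the glucose result. Flagged oligos will proceed to propidium iodide staining for death and JC-1 staining for depolarization. Greater sensitivity in galactose will be reported as suggesting mitochondrial involvement, whether direct or indirect.

**Limitations.** Predictive accuracy for gapmers is not established, so we will check agreement with our references' animal outcomes. Caspase activity will not be taken as proof of apoptosis in liver, and unflagged candidates may still have immune-mediated or mouse-specific effects.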